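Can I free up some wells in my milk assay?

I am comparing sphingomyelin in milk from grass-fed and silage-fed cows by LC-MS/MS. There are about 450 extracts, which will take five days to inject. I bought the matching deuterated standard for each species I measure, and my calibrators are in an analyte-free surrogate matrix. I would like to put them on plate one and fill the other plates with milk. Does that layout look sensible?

Keep a full calibration series on every plate. Even a perfectly matched label does not guarantee that a given concentration produces the same area ratio all week, especially for sphingolipids. Should the slope sink 15% by Friday, Friday's milk will read about 15% low against plate one, and the chromatograms may still look flawless.

Space the series evenly, shuffle the two diets across the sequence, and scatter six aliquots of pooled milk through each plate. Regress area ratio on concentration for each series with 1/concentration weighting. For research use, keep curves with r² above 0.99 and six or more standards within 25% of nominal. Then give each extract the passing curve closest to it in injection time: subtract that intercept from its ratio and divide by that slope. An averaged curve would leave the trend in place.

I cannot tell you whether your milk assay will drift, so graph the slopes and pooled results by time. You want level pool values, without steps, and a coefficient of variation within 25%.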